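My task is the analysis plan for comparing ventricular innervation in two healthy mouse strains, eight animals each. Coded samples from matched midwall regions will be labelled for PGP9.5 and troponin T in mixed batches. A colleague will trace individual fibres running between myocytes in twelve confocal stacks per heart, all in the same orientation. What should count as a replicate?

Observer bias is the obvious worry, but the coding deals with that.

There is also our reliance on a marker to define a cell type. Such labels often extend to cells outside their original validation, inflating the total whenever the sources can't be told apart. Cardiomyocytes make most of the PGP9.5 even in healthy mouse myocardium, so a homogenate band would chiefly compare the strains' muscle and couldn't measure innervation.

Our numbers, though, will come from individually resolved fibres between myocytes. Protein inside the muscle never enters the tracing, and this is just the use for which PGP9.5 remains sound.

The standard analysis stands, with the mouse as the replicate. I'll divide fibre area by myocardial area in each stack, average the twelve, and compare eight values against eight, reporting the difference with its confidence interval.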